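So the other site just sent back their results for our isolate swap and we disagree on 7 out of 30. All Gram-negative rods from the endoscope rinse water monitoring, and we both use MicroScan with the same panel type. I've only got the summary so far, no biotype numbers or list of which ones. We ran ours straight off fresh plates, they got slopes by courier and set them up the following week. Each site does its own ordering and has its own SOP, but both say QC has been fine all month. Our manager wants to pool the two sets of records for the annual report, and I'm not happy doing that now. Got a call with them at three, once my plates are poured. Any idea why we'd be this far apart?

My best bet is a difference in how the sites handle water non-fermenters. They react weakly, so small changes can flip a MicroScan ID while robust QC strains still pass. I'd ask about these, in order:

- Did they subculture from the slopes first? Week-old growth needs one or two passages and a purity check.
- Which oxidase product do they buy? Stenotrophomonas maltophilia, common in rinse water, can read positive with one and negative with another, and that entry alone can make MicroScan name a different non-fermenter.
- How do the SOPs differ? Compare oxidase timing, culture medium, inoculum method and incubation time.
- Do software versions and probability cut-offs match? Some disagreements may just be old versus new names, or low-confidence calls.
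- Could slopes have been mixed or mislabelled? Suspect this if the names are wildly different.

Email now for the seven isolate numbers, with names, biotypes, probabilities and oxidase results. The same biotype with different names points to software or reporting rules. A few differing reactions suggest culture condition or technique, while many suggest a different organism. Where oxidase differs, try both products on one fresh culture and recalculate the biotype with the wells unchanged.

At three, propose that both sites retest those seven plus a few that agreed, from the same stock under one protocol, with MALDI-TOF settling any disputes. Ask them to keep their slopes.

I'd hold off pooling species records too, and report by site for now. Check promptly whether any disputed isolate was called P. aeruginosa, since that could change the action needed on the washers and scopes.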